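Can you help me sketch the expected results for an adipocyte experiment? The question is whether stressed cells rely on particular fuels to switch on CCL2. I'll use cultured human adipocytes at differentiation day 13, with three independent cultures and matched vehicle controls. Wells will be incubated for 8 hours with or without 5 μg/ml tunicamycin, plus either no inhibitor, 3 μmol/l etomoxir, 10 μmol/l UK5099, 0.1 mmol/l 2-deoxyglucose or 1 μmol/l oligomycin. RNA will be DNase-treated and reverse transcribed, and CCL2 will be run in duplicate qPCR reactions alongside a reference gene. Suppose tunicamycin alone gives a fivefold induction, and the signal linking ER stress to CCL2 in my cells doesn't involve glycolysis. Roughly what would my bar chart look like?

Tunicamycin blocks N-linked glycosylation, causing ER stress that raises CCL2 transcription, and each inhibitor tests a different part of the fuel supply. Etomoxir limits mitochondrial entry of long-chain fatty acids, UK5099 blocks mitochondrial pyruvate uptake, 2-deoxyglucose competes with glucose in glycolysis, and oligomycin stops mitochondrial ATP synthesis.

Could these drugs starve the cells enough to suppress any gene induction, making CCL2 look dependent on glycolysis? That would require a substantial fall in ATP, particularly in the 2-deoxyglucose wells. Ordinary media contain roughly 5 to 25 mmol/l glucose, so at 0.1 mmol/l the analogue is outnumbered about 50 to 250 times. It will restrain glycolysis only modestly, with respiration still available, and should leave ample energy for transcription over 8 hours. Etomoxir and UK5099 each leave other fuels usable. Oligomycin is the harshest treatment, but cultured adipocytes with plenty of glucose can generally compensate through glycolysis for this long.

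Your chart should therefore show five pairs of similar bars. With vehicle alone set to 1, the no-inhibitor pair will be 1 and 5. The 2-deoxyglucose pair should also be about 1 and 5, with no real loss of induction. Assuming the signal does not need mitochondrial fuel oxidation either, the etomoxir, UK5099 and oligomycin pairs will look much the same. Oligomycin is the least certain of these, since it can trigger stress signalling of its own and shift both bars.

As a rough guide, stressed bars anywhere from 4 to 6 would be ordinary scatter across three cultures. Plot the individual cultures over the bars, and calculate each induction against the wells given the same inhibitor without tunicamycin. You should see roughly fivefold induction throughout, including with 2-deoxyglucose.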